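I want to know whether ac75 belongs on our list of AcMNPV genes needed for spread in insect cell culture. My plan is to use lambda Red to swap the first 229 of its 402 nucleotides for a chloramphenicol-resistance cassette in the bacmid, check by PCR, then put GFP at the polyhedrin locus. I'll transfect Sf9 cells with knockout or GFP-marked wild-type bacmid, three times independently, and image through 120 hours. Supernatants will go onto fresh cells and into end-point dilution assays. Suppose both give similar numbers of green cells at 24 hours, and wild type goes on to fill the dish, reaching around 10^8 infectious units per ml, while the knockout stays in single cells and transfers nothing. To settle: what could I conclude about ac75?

I'll go through what each step could do besides removing ac75. The cassette is the main candidate, since it puts foreign sequence into a tightly packed genome. Upstream, ac76 is itself needed for budded virus production, so silencing it would mimic this result. But the replacement lies within ac75 and leaves the ac76 coding sequence and promoter in place. An effect on its transcript is possible, but would have to be nearly complete to abolish spread. Downstream, the retained 173 nucleotides should protect the start signals of ac74, and are unlikely to make a functional AC75 fragment. Altered neighbouring expression would more plausibly lower the titre than take it from 10^8 to nothing.

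Lambda Red and the GFP insertion could also leave a rearrangement elsewhere in the bacmid. Junction PCR would miss it, and three transfections of one clone would all share it. That would require a second, lethal lesion in the particular clone I picked, which happens but is much less likely than the intended deletion being responsible.

Then there is the handling. Sheared DNA, contaminants or lipid toxicity could make a preparation perform poorly, but similar green counts at 24 hours show comparable delivery and expression. Even a few competent genomes should produce spreading foci by 120 hours. GFP is in both constructs, and the failed transfer shows that I'm not merely overlooking slow spread in the original dish.

I would conclude that ac75 belongs on the list, as needed for production of infectious budded virus and spread in Sf9 cells. Restoring ac75 under its own promoter at the polyhedrin locus is the standard confirmation that formally excludes neighbouring and second-site effects, and I'd expect it to rescue. These results would not tell me whether the block is in assembly, nuclear egress, budding or particle infectivity.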